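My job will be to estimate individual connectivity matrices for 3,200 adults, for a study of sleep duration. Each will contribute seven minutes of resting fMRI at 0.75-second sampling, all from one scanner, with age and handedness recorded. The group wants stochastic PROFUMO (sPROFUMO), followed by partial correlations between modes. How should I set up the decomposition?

Site effects would be everyone's first worry, but there is only one scanner. What bothers me is that I must specify part of the model, its number of modes, before estimating the rest.

If I specify it badly, the estimates will quietly carry my mistake. I remember this from lifetime imaging, where protein association is read from a drop in a tag's fluorescence lifetime. Mutants can have different baselines, and nobody knows why, so assuming a common baseline miscalculates their association.

My equivalent would be picking 25 modes for simplicity. Each broad network's separate signals would share a time course, probably producing false edges that I'd mistake for personal differences.

The direction is something I have to know about sPROFUMO: on large cohorts, 100–150 modes give sparser connectivity that is far more alike between people, even with scans this short. Broad networks stay, and overlapping subcomponent modes join them. I'll fit 25 as a reference, plus 100 and 150. Classic PROFUMO can lose all but about 40 modes, and I can't rely on the newer version alone, so I'll smooth to about 5 mm, skip subject-level SVD reduction, and count the real modes in group and subject maps. Then I'll compare consistency, keeping both broad and added modes, and choose among the fits by cross-validated prediction of age, which I'll keep out of the main analysis.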